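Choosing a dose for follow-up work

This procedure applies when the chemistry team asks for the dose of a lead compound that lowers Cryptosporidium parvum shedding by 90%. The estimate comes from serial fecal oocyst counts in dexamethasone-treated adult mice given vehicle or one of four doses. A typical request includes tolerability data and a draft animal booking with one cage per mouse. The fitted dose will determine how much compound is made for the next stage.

1. Change the booking to four mice per cage for the whole experiment. The 90% reduction is measured against controls, and mice kept alone may shed a tenth as much, with nearly half showing nothing. Several doses could then read as zero, leaving the target dose impossible to locate.

2. Allocate doses randomly to whole cages within each shipment, because cagemates share exposures and deliveries differ in gut flora.

3. Multiply the usual animal number by 1 + 3ρ, trying several within-cage correlations ρ, since cagemates are not independent.

4. Collect repeatedly from every marked mouse during ten-minute stays in a clean beaker. This gives individual counts without prolonged isolation.

5. Fit the curve to log(mean count + 1) per mouse, with a random cage effect. Retain nonshedders, because dropping them distorts the curve.

6. Release a dose only if vehicle mice met the shedding targets set in an identically housed pilot. The housing effect is poorly quantified, so local figures take priority. Confirm some counts and negatives by quantitative PCR, and state the housing alongside the estimate.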